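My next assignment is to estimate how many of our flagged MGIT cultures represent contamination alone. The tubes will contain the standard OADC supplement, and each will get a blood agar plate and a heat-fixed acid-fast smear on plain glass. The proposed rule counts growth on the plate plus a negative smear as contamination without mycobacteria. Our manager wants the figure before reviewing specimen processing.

Albumin in dried broth becomes a film that stays through staining when it receives UV-C, whereas heat alone fixes it poorly. My best explanation for the higher counts on irradiated slides is that this layer grips the bacilli. With heat only, I could miss around a third of mycobacteria-positive tubes and file mixed cultures as simple contamination.

I will put heated slides under UV-C, bare side to the lamp, before staining. My opening exposure will be 10 minutes at about 3.5 mW/cm² in a crosslinker, or at least 4 hours under the cabinet lamp. That fixes cell-free medium, though our best time for bacilli could be different.

To find out, I will count 100 fields on exposed and paper-covered smears of positive broth. An uninoculated blank belongs alongside them, as the film can also keep debris.

If both smears wash clear, I will check dose and albumin and repeat. If the covered one already holds ample bacilli, heat is defensible. If exposure clearly improves a thin count, I will classify every tube from a UV-treated smear.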